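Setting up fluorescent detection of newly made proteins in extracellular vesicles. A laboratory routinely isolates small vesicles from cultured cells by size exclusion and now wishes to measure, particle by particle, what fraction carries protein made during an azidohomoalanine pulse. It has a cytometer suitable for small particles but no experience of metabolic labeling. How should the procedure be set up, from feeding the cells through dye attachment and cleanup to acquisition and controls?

A good starting point is copper-catalyzed labeling with AF647 alkyne, followed by a second size exclusion step. Establish it on one large batch, since free dye is usually the main obstacle.

1. Wash cells at about 70% confluence and incubate for 30 minutes in methionine-free medium, restoring cystine and glutamine if omitted. Use serum-free medium or dialyzed, vesicle-depleted serum.
2. Add 50 µM azidohomoalanine (AHA) and collect medium after 16 to 24 hours, shortening the pulse once detection works. Check viability and vesicle yield against a parallel methionine culture.
3. Isolate as usual into PBS without sodium azide, Tris or EDTA, which interfere with the reaction.
4. React 10⁹ to 10¹⁰ particles in 100 µL with 5 µM dye, 100 µM copper sulfate premixed with 500 µM THPTA, and 1 mM aminoguanidine. Add fresh sodium ascorbate last, to 2.5 mM, and leave capped in the dark for 30 minutes at room temperature. Spin the dye stock beforehand, because aggregates resemble vesicles.
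5. Stop with 1 mM EDTA and rerun the column. Counterstain afterward with a validated membrane dye or tetraspanin antibodies, since copper damages PE fluorescence.
6. Acquire at low flow, triggering on the counterstain or scatter so that AHA-negative vesicles are counted. Across serial dilutions, counts should fall proportionally while intensity stays constant. Calibrate with MESF beads.
7. Set the gate at the 99th percentile of identically clicked vesicles from methionine-fed cells. Include reactions without copper, processed cell-free medium, single stains and 0.1% Triton X-100 lysis.

If signal is absent, click some cell lysate and scan a gel to separate poor incorporation or chemistry from limited cytometer sensitivity. If the control is bright, lower the dye to 1 µM. DBCO dye is preferable when copper harms vesicles or epitopes, but block thiols with iodoacetamide first.

Report the fraction of detected vesicles above a stated MESF threshold. Sulfonated dyes mainly reach surface proteins, so vesicles with only luminal or sparse new protein will score negative.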